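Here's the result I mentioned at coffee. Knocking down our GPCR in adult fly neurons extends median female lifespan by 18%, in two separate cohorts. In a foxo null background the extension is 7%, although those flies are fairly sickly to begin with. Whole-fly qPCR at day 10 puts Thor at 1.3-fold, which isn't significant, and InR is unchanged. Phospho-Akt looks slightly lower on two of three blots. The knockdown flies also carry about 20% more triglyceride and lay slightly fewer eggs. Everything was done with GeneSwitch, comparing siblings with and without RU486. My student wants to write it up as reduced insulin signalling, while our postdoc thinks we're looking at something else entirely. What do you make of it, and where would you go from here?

I wouldn't call it reduced insulin signalling yet. The markers are inconclusive, sickly foxo nulls could blunt any benefit, and more fat with fewer eggs also fits altered feeding or reproductive signalling. However, whole flies can hide a local change.

- First, run driver-only and control RNAi lifespans with and without RU486, which can itself affect feeding, fecundity and mated female lifespan.
- Test the genotype-by-treatment interaction in a Cox model, since 18% and 7% may not differ.
- Measure circulating Dilp2, plus fat body FOXO localisation, Thor and InR, with feeding standardised.
- Measure food intake and confirm with a second RNAi.

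Lower Dilp2 with nuclear FOXO would favour your student. Otherwise, pursue dietary restriction, AKH or juvenile hormone. If the controls hold, the longevity is worth writing up either way.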